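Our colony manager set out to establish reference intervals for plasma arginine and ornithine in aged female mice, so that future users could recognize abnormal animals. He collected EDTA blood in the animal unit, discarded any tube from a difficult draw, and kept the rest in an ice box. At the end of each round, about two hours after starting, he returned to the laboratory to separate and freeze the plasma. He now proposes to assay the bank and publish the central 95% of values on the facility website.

These intervals could end up describing the ice box more than the colony. Arginase is thought to keep turning arginine into ornithine after mouse blood is drawn. Within about two hours on ice, plasma arginine can sink below 20 µM and ornithine can exceed 150 µM. Rejecting difficult draws does not rule this out. Reference limits are especially vulnerable because a few altered samples can determine the tails.

He should rebuild the bank with a centrifuge inside the animal unit. One person can bleed while another spins each EDTA tube straight away, or he can space the draws to do both. The plasma should be removed, quick-frozen and kept at −80°C, with the draw-to-freeze interval written down. Plasma has its own arginase, so the assay laboratory must deproteinize it as soon as it thaws.

Before calculating percentiles, he should review the animals individually. Arginine is normally the higher of the two. When it is very low, ornithine is high and their total looks ordinary, conversion is likely. Arginine/(ornithine + citrulline) gives another check, being roughly 0.8 on chow and sometimes under 0.1 after conversion. Aged females may have a somewhat different baseline.

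The artifact rests on preliminary evidence, and how often it occurs or varies by strain is unsettled. If transport before spinning cannot be avoided, he should first divide several draws from each strain or age band between immediate separation and the longest hold. He can accept the hold only if the change is small against the deviations users need to recognize. Any liver injury would add risk by raising plasma arginase. Alanine aminotransferase and arginase activity help detect that, without proving a tube intact.

The existing bank cannot define circulating levels without validation against promptly separated plasma, and its losses may be too uneven for a fixed multiplier.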